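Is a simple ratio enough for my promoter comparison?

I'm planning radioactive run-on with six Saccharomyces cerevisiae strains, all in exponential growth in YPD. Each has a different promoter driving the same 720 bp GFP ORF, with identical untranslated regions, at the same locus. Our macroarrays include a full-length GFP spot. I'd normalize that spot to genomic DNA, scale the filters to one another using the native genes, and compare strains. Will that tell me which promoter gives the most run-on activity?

Yes, that analysis suits your design.

The case that needs more work is a comparison among genes of different lengths. On yeast macroarrays, run-on signal goes down with ORF length more sharply than Pol II ChIP signal does, and dividing by genomic DNA doesn't cure it. Someone ranking promoters by the signals of their native genes would first need to subtract the difference between those two length curves, separately for each probe design.

Your six promoters all drive the same 720 bp ORF, and you detect it with the same probe. Every measurement therefore sits at one point on the length axis. Whatever produces the slope, there is no length difference for it to act on, and the adjustment would multiply all six values by the same number. Your scaling is fine too, because it uses the same native genes on every filter.

Normalize the GFP spot to genomic DNA, scale the filters as planned, and average your replicates. Then express each promoter as a fold difference from your reference promoter and pick the highest.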